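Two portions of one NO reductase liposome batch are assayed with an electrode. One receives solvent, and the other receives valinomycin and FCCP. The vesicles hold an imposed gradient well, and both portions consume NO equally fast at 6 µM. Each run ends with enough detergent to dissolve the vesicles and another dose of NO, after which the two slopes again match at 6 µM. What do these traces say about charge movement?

Let the unrestrained rate be v. An opposing gradient reduces it to v/R. Ionophores remove that gradient but multiply enzyme activity by f, giving fv. The measured uncoupled/coupled ratio is therefore fR.

When valinomycin inhibits directly, as it can with quinol-dependent reductases, f falls below 1 and hides stimulation, so a harmless protonophore must be used alone. Here the dissolved samples match, giving f = 1, and the NO concentrations are low and equal. The usual reading stands: R is about 1. This is consistent with electroneutrality, although a gradient-insensitive limiting step would look identical.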